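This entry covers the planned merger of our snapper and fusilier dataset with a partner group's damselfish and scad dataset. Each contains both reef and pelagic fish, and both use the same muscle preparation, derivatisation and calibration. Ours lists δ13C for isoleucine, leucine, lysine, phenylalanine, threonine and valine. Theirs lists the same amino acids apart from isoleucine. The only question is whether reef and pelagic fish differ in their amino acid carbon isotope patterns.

Use the five shared amino acids. An omission causes trouble when consumers are assigned to food sources whose separation depends on the missing measurement. In one algal culture library, for example, diatoms and prasinophytes overlap without isoleucine, although the classifier keeps issuing labels. This project compares fish directly with fish, so it needs no library and no check of source separation.

1. Take the uncentred values for leucine, lysine, phenylalanine, threonine and valine from both files. Starting from these avoids mixing values centred over six amino acids with values centred over five.

2. Record habitat, species and dataset for every fish. Both datasets contain both habitats, so a habitat difference can be distinguished from an offset between datasets.

3. Calculate each fish's mean as m = (Leu + Lys + Phe + Thr + Val)/5, and subtract m from each of its five values. This removes any baseline shift common to its amino acids. Leave isoleucine out even where it is available, because including it for only some fish could create an artificial difference.

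4. Compare reef and pelagic fish one amino acid at a time, with habitat and dataset as terms in the model. Allow for fish of the same species resembling each other, and adjust for making five comparisons. Plankton feeders from reefs and open water can differ in centred phenylalanine, threonine and lysine without isoleucine in the panel, so the comparison can still be informative.

5. Plot each difference within each dataset. This shows whether the two collections agree or one drives the result.

6. Report differences with confidence intervals, and name the five amino acids used for centring. Each value is relative to that mean, so describe the outcome as a difference in pattern between fish groups, without attaching a food source to it.

Merge the files on the shared five and run the habitat comparison as planned.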